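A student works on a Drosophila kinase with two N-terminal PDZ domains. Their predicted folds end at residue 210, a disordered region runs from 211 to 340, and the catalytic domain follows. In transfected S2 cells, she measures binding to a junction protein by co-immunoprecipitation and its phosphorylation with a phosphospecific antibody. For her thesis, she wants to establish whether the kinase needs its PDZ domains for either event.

**1. Which construct should she make first?**

She should remove both PDZ domains and keep everything from residue 211 onward, supplying a start codon and the same tag. Taking out both prevents one copy from covering for the other. She then runs both assays beside wild type, empty vector and a kinase-dead control, which reveal the background from endogenous kinases.

**2. Why not change a conserved residue in each PDZ domain, or express just the catalytic domain?**

Either could make dispensable domains look essential. A mutated domain stays attached and might misfold or obstruct the rest of the enzyme. The bare catalytic domain also lacks residues 211–340, which may contribute to binding. How often such constructs mislead is not well established, so comparing them with the precise deletion is her check.

**3. What can she conclude?**

Normal binding and phosphorylation at comparable expression show that the domains are unnecessary under these conditions, even if a point mutant fails. Endogenous levels and other substrates remain untested. A loss is ambiguous until she has tried other boundaries and checked that the kinase still folds.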